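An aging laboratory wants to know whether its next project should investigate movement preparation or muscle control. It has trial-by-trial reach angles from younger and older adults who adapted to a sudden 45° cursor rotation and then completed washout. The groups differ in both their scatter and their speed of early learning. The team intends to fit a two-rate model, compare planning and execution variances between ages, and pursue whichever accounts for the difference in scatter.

The decision depends on how learning itself generates scatter. Write hand angle as y = x_s + x_f + v, with execution variance σ². Each state updates as

x_i,next = a_i x_i + b_i(error + qv) + w_i,

where q is the anticipated fraction of v. Let slow planning variance be s². If the fast state also fluctuates independently in proportion to its size, its planning variance averages

s² + κ² mean(x_f²).

Groups with identical noise parameters can therefore differ in scatter simply through their fast states. Constant-variance fits divert some of this into σ² and understate planning noise, so a learning difference could masquerade as poorer muscle control.

Fit κ for each person by Kalman likelihood, approximating x_f² by its squared predicted mean plus variance. Evidence for scaling is limited, so also fit κ = 0 with execution variance either constant or σ² + λ²(previous error)².

The update supplies a sharper test than AIC: w carries forward, raising lag-one autocovariance, whereas v is countered, lowering it. Subtract noise-free trajectories and compare each group's average 21-trial moving autocovariance with identically processed simulations. If scaling matches, choose the project by comparing σ², s², κ and trial-averaged fast planning variance between ages.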